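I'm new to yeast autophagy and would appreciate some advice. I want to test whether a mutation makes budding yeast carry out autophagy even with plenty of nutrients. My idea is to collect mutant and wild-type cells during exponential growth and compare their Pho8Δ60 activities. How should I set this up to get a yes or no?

A reproducible excess in growing cells gives you a yes. A marginal or absent difference cannot give you a no, because an active mutant can look almost normal while it divides. Before rejecting yours, compare the strains after four hours in 200 mM hydroxyurea.

Match their medium and construct type, dilute log-phase cultures to OD600 0.3, and make three portions of each. One gets the drug from a fresh 2 M solution, one keeps growing, and one is starved of nitrogen to prove the assay responds. Track OD until harvest.

Look for a strong increase in the mutant with wild type unchanged. This pattern is known for a single allele, Atg13-44A on a plasmid. It probably reflects activated enzyme no longer being diluted by growth, although drug stress may add autophagy of its own, so never quote it as the untreated rate.

If both strains climb, treat the test as confounded. If neither does, with growth slowed and starvation effective, report no detectable induction under those conditions. If the mutant alone climbs, keep it and confirm that the response requires Atg17 but not Atg19.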